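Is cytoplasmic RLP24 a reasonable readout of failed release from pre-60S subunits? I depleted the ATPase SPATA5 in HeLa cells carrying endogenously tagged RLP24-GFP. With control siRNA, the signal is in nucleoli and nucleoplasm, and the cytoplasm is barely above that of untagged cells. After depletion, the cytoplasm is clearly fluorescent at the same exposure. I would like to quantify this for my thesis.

Yes, go ahead with the line you have. A tagged substrate becomes unreliable when it is already plentiful in the cytosol, because changes in free protein can swamp changes in the bound pool. That is the difficulty with Arabidopsis RPL24C-YFP, whose cytosolic signal falls during a release block, and it is why normally nucleolar YFP-NOG1-1 is preferred in those roots. Your control cytoplasm is barely above background, so RLP24-GFP already provides the low baseline you need.

Draw cytoplasmic regions that exclude the nucleus, take the mean intensity, and subtract background. Compare depleted and control cells across independent transfections, keeping acquisition settings constant and judging the increase against control variation. You can also report (cytoplasm − background)/(nucleus − background), but lead with the cytoplasmic intensity, since a dimmer nucleus alone raises the ratio.

A reproducible gain supports the usual interpretation that RLP24 leaves the nucleus on pre-60S particles and fails to recycle. To state directly that it remains particle-bound, check its enrichment in cytoplasmic 60S fractions from a sucrose gradient.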